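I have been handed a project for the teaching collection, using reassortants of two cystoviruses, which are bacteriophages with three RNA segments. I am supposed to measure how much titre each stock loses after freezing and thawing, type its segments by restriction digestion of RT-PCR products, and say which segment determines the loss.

Digests alone could have me blaming a segment for a mutation or a second population. Egg-grown influenza A vaccine reassortants nearly always carry amino acid changes and occasionally show both parental versions on sequencing, so these segmented phages deserve the same check. I'll sequence all three segments from the lysates I actually test, beside both parents, looking for substitutions and for double peaks where the parents differ. I'll include independently derived clones and check them for shared mutations. Only if the freezing loss follows one segment across verified, unmixed clones will I name it.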